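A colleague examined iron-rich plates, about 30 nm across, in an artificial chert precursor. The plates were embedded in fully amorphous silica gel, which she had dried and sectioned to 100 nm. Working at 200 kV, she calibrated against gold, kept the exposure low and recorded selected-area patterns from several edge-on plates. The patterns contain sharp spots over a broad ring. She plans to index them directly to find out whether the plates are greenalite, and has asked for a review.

Most people would start by indexing the low-dose patterns just as they were recorded, and that is the right choice here.

Extra treatment is needed when a nanocrystal shares its beam path with crystalline quartz. The host then dominates the pattern and generates additional spots through double diffraction, so one lets the beam amorphize it before collecting the final data. Her host is already amorphous. It accounts for the broad ring, but has no Bragg reflections to combine with those of the plates. A deliberate exposure would only put the plates at risk.

She should proceed as follows.

1. Apply the gold calibration, checking that the camera length and lens settings match those used for the specimen.
2. Locate the pattern center from opposite pairs of spots. Measure each reciprocal distance |g|, calculate d = 1/|g| and note the angles between rows. Treat the silica ring, expected near 4 Å, as background.
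3. Look for a basal row corresponding to 7.2 Å. This narrows the identification to a family of layer silicates.
4. Look for the roughly 23 Å superlattice, which together with that row identifies greenalite. Its spots are only 0.43 nm⁻¹ apart. If they are hidden or unresolved, record another plate with a longer camera length, a shifted beamstop or a different tilt, still at low dose.
5. Check that spacings and angles agree among the plates. In any repeat exposures, watch for fading or for new magnetite spots at 2.97 and 2.53 Å, which would suggest beam damage.
6. Collect X-ray spectra last. The gel contributes silicon and oxygen, so silicon ratios should come from plates extending through the section.

Her acquisition was appropriate, and she can begin indexing the patterns she has.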